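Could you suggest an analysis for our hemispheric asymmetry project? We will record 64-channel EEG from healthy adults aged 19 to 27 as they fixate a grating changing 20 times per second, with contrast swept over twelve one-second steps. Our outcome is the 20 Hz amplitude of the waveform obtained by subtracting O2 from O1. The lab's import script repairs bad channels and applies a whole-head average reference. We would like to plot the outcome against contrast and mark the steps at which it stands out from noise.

Form the O1 − O2 waveform sample by sample, before taking any amplitudes. That order gives the outcome you defined, and it also settles the question of the reference.

The reference does matter when contrast or orientation thresholds are read from a single electrode in recordings like yours. There, the mean of O1, O2, Oz, POz and Iz yields higher z-scores and better within-session repeatability than the whole-head average. Your measure, however, is a difference between two waveforms. For any common reference R, (O1 − R) − (O2 − R) = O1 − O2, so switching would return identical numbers.

For each contrast step, average the difference epochs in the time domain and take the Fourier amplitude at 20 Hz. Subtract the mean amplitude of the bins at 13–18 and 22–27 Hz, and divide by their standard deviation to obtain z. Plot amplitude against contrast, mark the steps above z = 2.33, and leave the whole-head average in your import script.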